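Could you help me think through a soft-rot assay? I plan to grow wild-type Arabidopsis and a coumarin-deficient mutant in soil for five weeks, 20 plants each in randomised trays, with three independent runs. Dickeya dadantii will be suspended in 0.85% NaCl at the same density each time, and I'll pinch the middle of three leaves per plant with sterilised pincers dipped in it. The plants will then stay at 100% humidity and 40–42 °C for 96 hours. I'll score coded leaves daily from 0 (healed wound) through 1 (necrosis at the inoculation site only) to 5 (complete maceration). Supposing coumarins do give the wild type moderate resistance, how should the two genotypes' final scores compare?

The score is meant to trace a chain in which bacteria pass from the pincers into a wound, multiply, secrete pectate lyases and macerate the leaf, with coumarins slowing the spread. At the first step, the pincers deliver a somewhat variable dose. That adds scatter, but it should not favour either genotype, and 60 plants of each should absorb it.

The incubation is a much larger problem. Dickeya dadantii grows and macerates well at around 25–30 °C. At 40–42 °C it is at or beyond its upper growth limit, and production of its pectic enzymes is strongly reduced, so little of the inoculum is likely to establish ordinary soft rot. Meanwhile, Arabidopsis normally grows near 22 °C and is seriously injured by hours at 40–42 °C. Saturated air largely removes evaporative cooling, so the leaves will be at least as hot as the chamber. Over 96 hours, membranes will leak, metabolism will fail and the plants will die, ending any induced coumarin defence. A brief hot spell might be tolerated, but four days is far beyond that margin.

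The damage then enters the final number. Heat-killed leaves in saturated air become limp, water-soaked and discoloured, and heat-tolerant soil organisms may decay them further. A visual scale will readily record this as maceration, although it will also affect leaves that were never inoculated. A moderate difference in resistance cannot show in tissue that dies regardless of infection.

The two genotypes should therefore finish with similar scores, most likely near 5 if collapse is counted as rot, or else be unscorable. The expected lower score in the wild type will be lost, and this will say nothing about coumarins. The incubation should be changed to about 24–26 °C at high humidity, with saline-pinched controls of both genotypes to confirm that wounds heal. Under those conditions, the wild type should score moderately lower than the mutant.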